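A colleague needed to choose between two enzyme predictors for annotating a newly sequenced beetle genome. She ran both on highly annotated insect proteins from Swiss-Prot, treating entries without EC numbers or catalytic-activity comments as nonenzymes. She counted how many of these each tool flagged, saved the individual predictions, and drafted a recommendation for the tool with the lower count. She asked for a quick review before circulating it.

The recommendation is premature. Those omissions do not rule out catalysis, even in thorough entries, so the losing tool may be finding real enzymes. She should classify all the negatives, blind to both outputs, using names, families, Gene Ontology terms and cautions. After checking for inactive homologs and inhibitors, she should distinguish explicit enzymes, probable enzymes, proteins with supported noncatalytic roles, and doubtful cases. She can then compare the tools' flag rates within each class. Extra calls confined to the enzyme classes would undermine her choice, whereas extra calls on supported nonenzymes would strengthen it.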